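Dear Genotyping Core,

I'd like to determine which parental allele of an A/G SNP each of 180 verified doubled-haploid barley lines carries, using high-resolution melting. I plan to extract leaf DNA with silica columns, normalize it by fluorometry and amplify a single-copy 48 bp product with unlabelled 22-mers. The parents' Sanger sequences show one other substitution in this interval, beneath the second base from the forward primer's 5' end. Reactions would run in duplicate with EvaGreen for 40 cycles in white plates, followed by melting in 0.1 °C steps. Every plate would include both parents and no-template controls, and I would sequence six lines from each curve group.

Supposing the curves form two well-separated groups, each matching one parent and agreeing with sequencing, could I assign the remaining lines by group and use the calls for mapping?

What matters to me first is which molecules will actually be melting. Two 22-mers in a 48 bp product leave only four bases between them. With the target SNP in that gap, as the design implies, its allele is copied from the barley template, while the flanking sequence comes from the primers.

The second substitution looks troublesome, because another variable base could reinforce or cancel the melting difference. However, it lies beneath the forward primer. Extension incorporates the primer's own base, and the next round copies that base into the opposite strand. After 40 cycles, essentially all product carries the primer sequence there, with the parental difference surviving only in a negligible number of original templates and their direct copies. Could the mismatch matter before it is overwritten? Even near the 5' end, it can weaken annealing to the original chromosome and delay that allele, making a heterozygote resemble a homozygote. These are verified doubled haploids, however, so each reaction contains one allele, and a late start still yields the same product.

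Two separated groups agreeing with the parents and sequencing would therefore support A or G calls in these 180 lines. They would not show that the assay recognizes heterozygotes in an F2, or that it works in unrelated barley with other primer-site variants. Your map needs neither.

I would go ahead as planned, sequence six lines per group, assign the rest by group and use the calls for mapping.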